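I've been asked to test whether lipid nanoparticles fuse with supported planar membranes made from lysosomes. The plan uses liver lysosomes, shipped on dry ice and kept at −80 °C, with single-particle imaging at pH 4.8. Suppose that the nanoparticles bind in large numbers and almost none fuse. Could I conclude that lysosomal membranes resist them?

I'd be attributing to native material a property measured after a temperature treatment. Such treatments can eliminate sensitive activities without removing any ingredients. Antibacterial digests of milk lactoferrin can look feeble merely because heat was used to stop digestion, possibly unfolding their active components. My equivalent step is freezing, and it could make a permissive membrane appear resistant. Abundant binding wouldn't exclude that.

Endosomes give me a specific reason to check. Once frozen at −80 °C, they can form abnormal planar membranes that dock Lassa pseudovirions normally yet don't fuse with them. Kept at 4 °C, they work for up to two weeks, losing roughly 25% of their permissiveness. Neither finding is established for lysosomes or nanoparticles, so I could only report little fusion with thawed material. I'll request an unfrozen isolation, test it promptly, and divide the rest between refrigerator and freezer. Comparing smoothness and fused-to-bound ratios, alongside a particle known to fuse, should show whether storage explains the resistance.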